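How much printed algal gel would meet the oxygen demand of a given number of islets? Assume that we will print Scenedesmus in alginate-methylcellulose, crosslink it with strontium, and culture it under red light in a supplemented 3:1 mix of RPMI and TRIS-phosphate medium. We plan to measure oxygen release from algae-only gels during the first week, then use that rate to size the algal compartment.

Let D be the islets' oxygen demand and q the net oxygen release per unit volume of illuminated gel. Ignoring transport losses, supply meets demand at a volume V = D/q.

Now q is photosynthetic production minus algal respiration, and production depends on the gel's history. Algae passed directly from strontium into the RPMI mix appear normal but do not multiply, and within four days their photosynthetic yield is undetectable. Without photosynthesis, q cannot be positive, and no volume satisfies the equation. Printing more gel cannot compensate.

A useful q therefore requires protecting the algae at transfer. Crosslink for ten minutes in 70 mM SrCl₂, drain, and at once immerse the gels in TRIS-phosphate medium for five minutes before adding the mix. The duration matters, because a short rinse forfeits roughly four-fifths of normal yield.

Even after immersion, yield can take four to seven days to normalize, so an early rate may overstate the volume eventually needed. Soak both the calibration and final gels, and calculate the minimum volume for recovered algae from day-seven oxygen release.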